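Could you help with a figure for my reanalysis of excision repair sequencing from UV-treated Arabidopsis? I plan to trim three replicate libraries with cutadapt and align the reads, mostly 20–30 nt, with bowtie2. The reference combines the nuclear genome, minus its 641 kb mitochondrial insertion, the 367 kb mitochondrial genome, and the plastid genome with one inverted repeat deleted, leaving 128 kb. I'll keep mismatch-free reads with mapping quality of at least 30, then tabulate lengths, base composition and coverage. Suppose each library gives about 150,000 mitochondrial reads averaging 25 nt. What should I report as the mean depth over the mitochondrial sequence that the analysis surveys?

Each library contributes 150,000 × 25 nt, or 3.75 million aligned bases. The question is whether 367 kb is a fair denominator, since your mapping quality filter discards reads that match several places equally well.

The big losses would have come from the nuclear insertion, which duplicates much of the mitochondrial genome, and you have removed it. You have also dealt with the equivalent problem of the plastid inverted repeat. Chance matches are rare at these lengths: there are about a trillion possible 20-mers against roughly 240 million positions on both strands of the reference. What remains ambiguous is mainly the mitochondrion's own repeats and short stretches shared with the plastid or nucleus, roughly a tenth of its length. Excluding those would only move the mean from about 10× to about 11×, so the full length is a reasonable denominator.

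Dividing 3.75 Mb by 367 kb gives 10.2. Report a mean mitochondrial depth of **about 10× per library**, with both strands combined, or about 30× for the three replicates pooled.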